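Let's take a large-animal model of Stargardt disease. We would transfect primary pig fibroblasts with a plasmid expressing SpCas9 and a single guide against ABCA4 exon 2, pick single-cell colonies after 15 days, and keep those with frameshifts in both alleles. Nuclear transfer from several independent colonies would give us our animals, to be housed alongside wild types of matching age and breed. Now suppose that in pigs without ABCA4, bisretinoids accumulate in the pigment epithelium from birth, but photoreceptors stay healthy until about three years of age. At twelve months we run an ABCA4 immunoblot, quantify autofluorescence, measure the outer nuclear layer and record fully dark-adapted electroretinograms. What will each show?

I start with the fibroblast, which sees Cas9 for a few days, repairs both alleles and grows into a colony. Could it also pick up an off-target mutation? It could, but to mislead me that mutation would have to affect the retina, usually hit both copies, and recur across independent colonies. A shared guide makes recurrence possible, but the whole combination is unlikely, and a colony-specific change would show up as one discordant line.

Next I follow the message in a cloned piglet's photoreceptor. An exon 2 frameshift brings an early stop. Could translation restart downstream and rescue it? The product would lose the amino terminus and probably the first membrane-spanning segment, so a useful amount of folded transporter is improbable.

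Each day, then, that cell catches light, clears retinal inefficiently and sheds disc tips containing bisretinoid precursors. The pigment epithelium swallows them and cannot digest the products. By twelve months it has a year's burden, but on the stated timeline the photoreceptors have two healthy years left. They might recover more slowly after bright light, but full dark adaptation gives them time to regenerate their pigment before recording.

I expect the immunoblot to show no detectable ABCA4 in knockouts and a band at roughly 250 kDa in wild types. Autofluorescence should be clearly higher in knockouts, while outer nuclear layer thickness and dark-adapted a- and b-waves should be essentially normal. That is a successful knockout examined before degeneration begins.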